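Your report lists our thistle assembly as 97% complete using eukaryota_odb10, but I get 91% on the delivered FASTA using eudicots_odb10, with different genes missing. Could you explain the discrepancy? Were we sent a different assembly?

The difference is most likely due to the BUSCO lineage datasets, and it doesn't in itself suggest that you received a different assembly. The eukaryota_odb10 set contains 255 highly conserved genes, whereas eudicots_odb10 tests 2,326, so the same FASTA can readily score 97% and 91%. The sets also define their gene groups and identifiers separately, so their missing lists can't be compared directly. For a thistle, the eudicot score is more informative, and our report should have included it.

You can confirm this as follows:

1. Run `busco -i assembly.fasta -m genome -l eukaryota_odb10 -c 16 -o euk_check` on the delivered file. A result of about 97% would show that the dataset explains the gap.
2. If it differs by more than a few genes, compare your BUSCO version and gene predictor with those used for the report. Miniprot, MetaEuk and Augustus can give different scores on identical sequence.
3. Run `seqkit stats -a assembly.fasta` and compare total length, sequence count and N50 with the report, allowing for any minimum contig length used there. If they disagree, download the file again. If the mismatch persists, send us its `md5sum` so that we can check it against the assembly we assessed and replace it if necessary.

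As for quality, 91% indicates a usable draft, although the best plant assemblies generally exceed 95%. The breakdown of the remaining 9% is your best guide to improving it. Many fragmented genes would point to contig breaks or residual base errors, and polishing can fix the latter. Mostly missing genes would suggest unassembled sequence, overly aggressive haplotig removal, or genes that are divergent or absent in thistles. Running a chromosome-level relative, such as globe artichoke, with your settings will help separate these, since genes missing from both are less likely to be assembly faults.

For publication, please quote the full eudicot result with the BUSCO version, dataset and predictor.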